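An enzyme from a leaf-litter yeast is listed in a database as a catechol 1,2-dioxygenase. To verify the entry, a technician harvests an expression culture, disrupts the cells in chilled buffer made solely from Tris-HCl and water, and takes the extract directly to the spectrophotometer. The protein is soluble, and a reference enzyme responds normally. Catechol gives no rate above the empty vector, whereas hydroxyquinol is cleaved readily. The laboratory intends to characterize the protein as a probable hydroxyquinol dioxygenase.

A verdict drawn from hydroxyquinol cleavage alone could mislabel the protein, because a true catechol dioxygenase may cleave both compounds about equally well. The argument therefore depends on whether the failure with catechol can be trusted.

Such failures are doubtful when cells have been lysed with cOmplete EDTA-free protease inhibitor, which can almost eliminate the activity of at least one yeast enzyme. EDTA, freezing and prolonged storage of crude extract raise the same doubt. Here the buffer contained only Tris, and the extract went directly into the assay. The negative result can be read at face value, and a comparison of lysis buffers would add nothing.

The laboratory should continue as intended. It should purify the protein, check its iron content and measure initial rates over a range of concentrations of each substrate. Blanks without enzyme are needed because hydroxyquinol oxidizes in air. If the purified protein shows a strong preference for hydroxyquinol, with little or no turnover of catechol, there are good grounds for revising the database entry.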